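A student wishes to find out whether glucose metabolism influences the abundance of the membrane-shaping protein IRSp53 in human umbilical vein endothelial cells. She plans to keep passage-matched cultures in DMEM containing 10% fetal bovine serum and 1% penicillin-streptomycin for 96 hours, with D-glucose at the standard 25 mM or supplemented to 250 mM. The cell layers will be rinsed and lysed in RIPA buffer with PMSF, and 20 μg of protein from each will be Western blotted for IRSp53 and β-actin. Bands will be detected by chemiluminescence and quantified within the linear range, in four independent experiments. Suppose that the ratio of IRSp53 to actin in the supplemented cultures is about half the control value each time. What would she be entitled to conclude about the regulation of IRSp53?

The comparison assumes that the two cultures differ only in the sugar available for metabolism, but adding 225 mM glucose also adds roughly 225 mOsm/kg to a medium of about 330. A few percent would be easy to overlook, but this is a rise of about 70%, sustained for four days. That is enough to shrink endothelial cells initially, activate stress signalling, remodel the cytoskeleton, slow growth and kill some cells. It could readily halve a protein that links membrane curvature to actin. Meanwhile, 25 mM is already about five times normal blood glucose and well above what hexokinase needs, so glycolytic flux may rise very little.

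Dividing by actin does not cancel this. It corrects for loading only if actin remains a constant share of the protein, and it cannot remove a real osmotic effect on IRSp53. Actin would have to double to explain the whole result, which is unlikely and would be visible with equal protein loads. Four concordant experiments show reproducibility, but each contains the same osmotic difference.

She could conclude that 96 hours in this strongly hyperosmotic, 250 mM glucose medium lowers IRSp53 relative to actin by about half. She could not attribute that to glucose metabolism, and osmotic stress is the likelier cause. I would add 25 mM D-glucose plus 225 mM mannitol or L-glucose, confirm matched osmolality, and check viability and total protein staining. A similar fall there would point to osmolality. For the metabolic question, she should compare about 5.5 with 25 mM glucose, osmotically balanced.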